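When does "no response" mean no response? The drug Yoda1 opens PIEZO1, a channel that senses force. A mutant channel can ignore the drug at rest, yet respond fully while the membrane is stretched, possibly because force exposes another binding site.

Or take seedlings slightly short of the hormone auxin. On flat plates in steady light, their roots look almost normal. Stand them upright, give them darkness followed by light, and the roots wander, for reasons unknown. In each case, a quiet test conceals something real.

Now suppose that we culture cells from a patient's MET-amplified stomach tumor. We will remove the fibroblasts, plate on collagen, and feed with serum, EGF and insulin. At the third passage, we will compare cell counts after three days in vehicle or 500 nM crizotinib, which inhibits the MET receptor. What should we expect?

Notice that we are testing cells apart from their neighbours. A response that depends on an outside cue disappears along with the cue. Here, our equivalent of stretch or the upright plate is hepatocyte growth factor, HGF, which fibroblasts can supply. If the controls stall without it, we could wrongly call this tumor resistant.

Met-amplified mouse mammary cells can need HGF even with serum, EGF and insulin. Findings differ among laboratories, so for stomach cells this is a suspicion to test. Split the digest at first plating, giving one part human HGF, initially 250 ng/mL. Then compare drug and vehicle both with and without it. Dependent cells should grow with HGF and lose that gain under crizotinib.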